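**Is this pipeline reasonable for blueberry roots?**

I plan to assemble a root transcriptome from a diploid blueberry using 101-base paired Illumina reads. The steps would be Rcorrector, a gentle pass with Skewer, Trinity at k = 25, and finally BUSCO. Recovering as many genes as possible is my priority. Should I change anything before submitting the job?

**Best answer:** Your plan is fine. Gentle trimming roughly halves BUSCO recovery in such data when the assembler is SOAPdenovo-Trans at k = 25. That program needs corrected reads put through Trimmomatic's adapter clipping and Q15 window, even at the price of nearly a quarter of them. It belongs in any assembler comparison, since with strict filtering it can rival Trinity at k = 21 or with multiple k-mers.

You are running Trinity, which tolerates gentle trimming and usually finds slightly more genes with it. Submit the job as written.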